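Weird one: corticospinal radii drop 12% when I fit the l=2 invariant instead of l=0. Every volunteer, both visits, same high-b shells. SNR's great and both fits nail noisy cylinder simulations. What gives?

My best bet is non-axonal signal, which cylinder simulations wouldn't reveal. One axonal compartment would give matching radii. Thick, nearly isotropic glial processes are a plausible but unproven source. Cell bodies cancel from l=2, but processes can inflate both radii, usually l=0 more.

- Drop the lowest shell if you can. If l=0 falls toward l=2, residual extra-axonal signal is likely, so raise the cutoff or model it.
- Vary the assumed axial diffusivity over about 2.0 to 2.6 µm²/ms. Too high a value lowers the l=2 radius while barely affecting l=0.
- Refit with a higher harmonic order, directions permitting, since sharp corticospinal signals can leak into l=2.
- Check that the gap persists in coherent segments, since l=2 collapses at crossings.

Add small spheres and reconstructed glia to your simulations to see whether they reproduce the gap. A fully immobile compartment would push the other way. If the gap survives your checks, report both as effective MR radii, treating neither as purely axonal.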